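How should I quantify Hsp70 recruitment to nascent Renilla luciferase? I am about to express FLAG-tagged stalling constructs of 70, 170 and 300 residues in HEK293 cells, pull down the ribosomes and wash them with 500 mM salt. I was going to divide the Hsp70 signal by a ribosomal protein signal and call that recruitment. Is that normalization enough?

Best answer: That ratio counts Hsp70 anywhere on the particle. With firefly luciferase, high-salt purification gives mostly 60S subunits, about one in five carrying Hsp70 however long the chain is. The chaperone crosslinks to eL24, well away from the tunnel exit, and not detectably to the chain. If stripping off the 40S is what makes that site available, your wash could create the same signal. Renilla luciferase is an unrelated protein, so test your own preparation.

The most useful addition is a lane of chain-free 60S taken through your exact wash. Run it with the 70- and 300-residue complexes and an intact 80S standard, and probe for Hsp70, a large-subunit protein and a small-subunit protein. If empty subunits carry about as much Hsp70 per 60S as your complexes, you are probably not measuring recruitment.

One practical way to follow up has three parts.

First, get iBAQ abundances by mass spectrometry and scale them so that the large-subunit proteins average one. The Renilla chain should also be about one. Keep the 40S proteins out of that average and look at them on their own, since a depleted denominator would inflate your occupancy.

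Second, compare Hsp70 across identically prepared lengths, adding a construct with a linker long enough to let the whole enzyme emerge and fold. Where the 40S has gone, use eIF6, a binder of free 60S, as a comparison that does not depend on the chain.

Third, crosslink the complexes at 0.4 μM with 1 mM DSBU (one hour, 25 °C) in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium acetate and 1 mM DTT. Put the chain, all ribosomal proteins and all co-purifying factors in the search database, and identify both partners in every link. Real contacts can escape detection, so check that Renilla yields other links, for example to uL29, before making anything of a negative result.

Use the word "recruitment" if Hsp70 tracks length and links to Renilla. If it holds steady and links only to the ribosome, write it up as likely ribosome-bound background.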